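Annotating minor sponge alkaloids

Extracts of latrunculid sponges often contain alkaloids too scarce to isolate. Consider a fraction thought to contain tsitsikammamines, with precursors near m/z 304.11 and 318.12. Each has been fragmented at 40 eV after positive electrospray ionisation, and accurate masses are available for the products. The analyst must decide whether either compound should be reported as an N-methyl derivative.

The decision rests on a CH₂ increment, 14.0157 Da, that persists from the precursor into core fragments. Loss of •CH₃ or CH₄ seems more direct, but pyrroloiminoquinones without methyl groups can undergo both losses, apparently through skeletal rearrangement. Better mass accuracy cannot distinguish identical lost formulas.

First, determine the mass bias with known compounds and verify that the precursor formulas differ by CH₂. Second, seek the fragment near m/z 211.04 that suggests a tsitsikammamine. Third, check whether the lighter compound gives a fragment near 145.03 and the heavier one near 159.05. Consider O-methyl, S-methyl and side-chain explanations for the added carbon.

If formulas and fragments agree, report the lighter compound as putatively unmethylated and the heavier as putative N-methyl, even if both lose •CH₃. Matching reference spectra support the same labels. Otherwise, withhold assignment.

These markers rest largely on tentative annotations and are absent from putative 16,17-dehydro analogues, so test them locally with methylated and methyl-free standards. Establishing the position requires NMR or agreement with a standard in both retention time and spectrum.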